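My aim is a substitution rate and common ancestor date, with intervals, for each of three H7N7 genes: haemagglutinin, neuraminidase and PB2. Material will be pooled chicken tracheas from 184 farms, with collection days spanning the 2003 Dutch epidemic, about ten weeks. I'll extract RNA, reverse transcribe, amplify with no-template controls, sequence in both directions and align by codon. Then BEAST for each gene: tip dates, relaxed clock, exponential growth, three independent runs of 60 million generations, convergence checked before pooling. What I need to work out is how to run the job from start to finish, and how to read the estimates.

Ten weeks must supply enough change for the sequences to outweigh the clock and growth assumptions. At roughly 0.005 to 0.01 substitutions per site per year, genes of 1.4 to 2.3 kb gain about one to four changes per lineage in that time. Across 184 farms, the branches should total several years, giving dozens of substitutions per gene. That should inform the rate and root date, although many branches will remain unresolved.

Pooling tracheas hides minority variants, but a farm's infection generally lasts only a week or two before sampling, enough for less than about one change per gene. A consensus is therefore a reasonable tip.

The job can proceed as planned, with initial sample handling in appropriate containment. Trim primers, retain mixed peaks as ambiguities, attach exact dates and inspect root-to-tip plots for outliers. Use a simple substitution model such as HKY with codon partitions, a lognormal relaxed clock and a broad, proper rate prior. Discard about 10% as burn-in, confirm agreement between runs and effective sample sizes above 200, then pool. Date-shuffled, strict-clock and skyline runs will show how much the assumptions matter, particularly as culling ended exponential growth.

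Report medians and 95% highest posterior density intervals. Expect rates roughly in the range above and ancestors weeks to a few months before the first samples, with wider intervals for less variable genes. These short-term rates include changes that selection would later remove, and each date marks the sampled viruses' common ancestor, which need not coincide with introduction into poultry.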